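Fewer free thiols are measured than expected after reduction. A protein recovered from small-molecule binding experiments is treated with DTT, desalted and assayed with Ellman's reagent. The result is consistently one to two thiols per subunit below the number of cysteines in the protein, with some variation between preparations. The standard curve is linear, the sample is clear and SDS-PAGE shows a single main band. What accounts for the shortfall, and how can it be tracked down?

The likeliest explanation is that some cysteines are buried or have reoxidised, although this protein's history makes a DTT-resistant compound adduct a serious candidate. Overestimated protein concentration can also produce the gap. Neither a linear standard curve nor a single gel band excludes any of these.

Start by assaying recovered and never-exposed protein side by side. Reduce both with 20 mM DTT in 6 M guanidine, pH 8, for an hour at 37 °C. Desalt into degassed guanidine buffer with 1 mM EDTA and assay immediately, with standards in the same buffer and a protein-free blank for DTT carryover.

If both reach the expected count, the cause was accessibility, incomplete reduction or reoxidation, and this protocol fixes it. If both stay low, check the construct's cysteine count and measure concentration independently, ideally by amino acid analysis.

If only the recovered protein stays low, suspect covalent modification or irreversible oxidation, after checking that residual compound isn't inflating A280. Intact LC-MS after reduction usually distinguishes them: gains of 32 or 48 Da suggest oxidation, while other shifts suggest adducts, possibly containing only part of the compound. Peptide mapping with an open search will locate the sites. Without MS, expose fresh protein to each compound and to vehicle, then repeat the assay. More DTT won't repair either kind of damage, so use fresh protein for further binding work.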